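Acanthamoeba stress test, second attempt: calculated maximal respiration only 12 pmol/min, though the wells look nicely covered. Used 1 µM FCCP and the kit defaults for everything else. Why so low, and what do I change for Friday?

My best bet is that the kit inhibitors aren't stopping respiration. Acanthamoeba has an alternative oxidase and rotenone-insensitive NADH dehydrogenases, so oxygen consumption can continue after rotenone and antimycin A. The software subtracts that remainder from the FCCP rate, leaving a tiny maximum.

Check your raw traces before Friday. If the rate stays high after the last injection, add an alternative oxidase inhibitor, starting with about 1 mM salicylhydroxamic acid (SHAM). Put it in port D after rotenone and antimycin, with a matched solvent control, and use that final plateau for the subtraction.

If FCCP gives little or no rise, its dose is the next suspect. Try 0.25, 0.5, 1, 2, 4 and 8 µM in separate wells, with and without oligomycin, which can depress the maximum. BAM15 is a useful fallback if no dose gives a sustained rise.

If the rate is low from the start, suspect the conditions, since the defaults are mammalian. Use log-phase trophozoites near their growth temperature, usually 25 to 30 °C, and compare the kit medium with a glucose-supplemented amoeba saline. Check for cysts beforehand and detachment afterwards, and include two seeding densities.

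For Friday, I'd combine the FCCP titration with SHAM on one plate. Turn the heater off well ahead if you need a lower temperature, because the instrument cools slowly.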